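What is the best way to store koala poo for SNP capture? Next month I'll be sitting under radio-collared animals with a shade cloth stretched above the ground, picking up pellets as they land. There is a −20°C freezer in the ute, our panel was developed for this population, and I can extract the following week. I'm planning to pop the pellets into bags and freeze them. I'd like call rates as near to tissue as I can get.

You will have the pellets fresh, clean and not yet frozen, which is exactly when washing works. Bagging, freezing and later shaving them leaves some two thirds of loci uncalled. A wash misses only about a sixth, approaching tissue.

Carry 5 mL tubes preloaded with 800 µL of CD1 lysis buffer from PowerFecal Pro. Drop in an intact pellet within two hours of its being passed, turn the tube over 10 times and fish the pellet out. Put just the liquid straight into your freezer, and extract it the following week.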